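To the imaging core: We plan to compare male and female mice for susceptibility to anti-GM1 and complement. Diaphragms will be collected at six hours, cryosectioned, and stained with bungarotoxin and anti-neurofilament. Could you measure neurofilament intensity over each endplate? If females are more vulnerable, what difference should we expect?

Possibly very little. You are inferring intactness from a marker after allowing time for breakdown, and markers can survive whatever carried them. In PET cell tracking, radioactive metal from dead cells settles in bone, suggesting cells where there are none.

Your surviving marker is neurofilament. Six hours after this injury it can lie over the endplate in pieces that still stain, so both sexes could look well preserved despite unequal damage.

We recommend scoring continuity. Fix criteria on pilot injured and uninjured tissue, then select at least 100 endplates per mouse by bungarotoxin alone. Blind to sex, classify terminals as normal, fragmented or absent, following breaks through the z-stack. Compare each mouse's percentage with normal, continuous branches, counting fragmented terminals as injured however bright they are.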